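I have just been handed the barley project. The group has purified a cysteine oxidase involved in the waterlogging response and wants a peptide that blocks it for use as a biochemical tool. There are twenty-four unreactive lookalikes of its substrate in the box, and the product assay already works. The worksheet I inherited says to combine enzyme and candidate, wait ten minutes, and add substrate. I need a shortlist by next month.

I should try a few candidates in two orders first: added together with substrate, and preincubated as written. With Arabidopsis PCO4, prior contact with unreactive mimics can multiply the rate several times, making inhibitors resemble activators despite matched controls. I don't know whether barley's enzyme shares this behavior.

For each order, I'll divide the initial rate with candidate by its own vehicle rate. If preincubation raises that ratio, I'll screen the box by simultaneous addition and treat the wait as a separate experiment. A lower ratio would suggest slow inhibition. If the orders agree, the worksheet can stay.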